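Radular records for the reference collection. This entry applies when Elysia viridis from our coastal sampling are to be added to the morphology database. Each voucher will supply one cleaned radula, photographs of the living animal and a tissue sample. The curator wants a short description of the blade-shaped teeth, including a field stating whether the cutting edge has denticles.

1. Dry and gold-coat the radula for scanning electron microscopy at 15 kV, because light microscopy can miss fine denticles.
2. Photograph the whole ribbon, so that teeth can be numbered from the active one.
3. Compare the active edge with descending edges. In Elysia aowthai, smooth and denticulate teeth can share a radula, so the usual single close-up can misrepresent an animal. Whether our species varies likewise needs checking.
4. Before entering "smooth", inspect all exposed, clean, intact edges in both limbs. A few plain teeth cannot establish absence.

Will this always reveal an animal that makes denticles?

No. Some edges will be hidden, and angle, dirt or damage could disguise others. The cause of the variation is also unknown. A clear positive settles the matter, but a negative covers only what you saw.

5. File images and positions for both states whenever both occur. Denticulation alone is then unfit for separating species.
6. List the teeth examined, so that users can judge the record. Accept no smooth entry without that list.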